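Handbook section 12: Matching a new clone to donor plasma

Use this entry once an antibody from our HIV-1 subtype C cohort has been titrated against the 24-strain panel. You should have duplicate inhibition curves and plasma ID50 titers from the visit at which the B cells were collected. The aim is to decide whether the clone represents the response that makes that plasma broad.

1. Fit inhibition as T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and a free plateau T. A clone with the right specificity can stall below 50% on most strains, which IC50 misreads as resistance.

2. When several plateaus lie near or below 50%, use absolute IC20 = m × [20/(T − 20)]^(1/h) throughout to capture that activity. Otherwise retain IC50. Sensitivity requires T above 20 and repeatable, dose-dependent inhibition reaching 20% within the tested range.

3. Titrate controls identically, because this cutoff has limited validation. An irrelevant antibody must stay negative, and weak neutralizers must stay narrow. Raise the cutoff above control scatter if needed, without consulting plasma titers.

4. Compare calls with plasma and correlate IC20 with ID50, tying resistant strains as least potent. Overlap and a strongly negative Spearman coefficient support a match.

5. Record maximum inhibition and IC20, IC50 and IC80 breadth, since partial neutralization neither produces the plasma ID50 nor establishes protection.

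6. Verify that clone-resistant epitope mutants lose plasma sensitivity, because correlation needs independent support.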